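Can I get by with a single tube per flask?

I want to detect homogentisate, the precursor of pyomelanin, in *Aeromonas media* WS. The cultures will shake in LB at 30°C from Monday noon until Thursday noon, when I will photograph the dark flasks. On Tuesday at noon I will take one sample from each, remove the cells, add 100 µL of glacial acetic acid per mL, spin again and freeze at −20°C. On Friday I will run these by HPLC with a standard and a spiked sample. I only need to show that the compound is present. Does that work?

Best answer: Yes, one tube from each flask is enough.

People get into trouble with this assay when they draw the sample from the finished, dark culture. For WS in LB shaken at 30°C, homogentisate has dropped out of detection by the second day, although the colour intensifies until the third. Broth collected during your Thursday photographs would therefore look negative, and could lead someone to dismiss pyomelanin by mistake.

Your samples come out on Tuesday at noon, which is 24 h after inoculation. That is just when homogentisate is at its highest in this strain, in this medium and at this temperature. You are also acidifying and freezing them on collection, which is the normal way to hold them for analysis. What happens in the flasks afterwards has no bearing on the tubes in your freezer.

Expect only a faint tint on Tuesday, and don't let that tempt you to wait. Take the samples at noon, photograph the flasks on Thursday, and do the HPLC on Friday exactly as you describe.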